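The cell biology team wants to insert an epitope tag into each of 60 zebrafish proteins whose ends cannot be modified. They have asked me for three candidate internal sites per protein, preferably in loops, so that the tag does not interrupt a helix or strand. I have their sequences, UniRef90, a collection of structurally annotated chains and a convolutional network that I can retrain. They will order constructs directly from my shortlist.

My shortlist depends on per-residue secondary structure calls, and those depend on the profiles I feed the network. It is tempting to iterate PSI-BLAST until each family is as large as possible. Yet a distant cousin may have a loop where our protein has a helix, which probably explains why later profiles predict progressively worse. Even round 3 alone can trail the first two combined by a point or two.

For training chains and fish proteins alike, I'll run two rounds, retaining thousands of hits and exporting with `-out_ascii_pssm`, `-save_each_pssm` and `-save_pssm_after_last_round`. The input will be the one-hot residue plus both sets of 20 log-odds. I'll use those numbers as written, because a sigmoid hides how strong the strong preferences are and may shave off a little more accuracy.

Reports on this disagree, and better overall accuracy does not guarantee better insertion sites. I'll first test the paired profiles against individual rounds through the third, and raw against squashed values, over several seeds, also inspecting loop calls on the validation chains. Then I'll nominate positions well inside confidently predicted loops.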